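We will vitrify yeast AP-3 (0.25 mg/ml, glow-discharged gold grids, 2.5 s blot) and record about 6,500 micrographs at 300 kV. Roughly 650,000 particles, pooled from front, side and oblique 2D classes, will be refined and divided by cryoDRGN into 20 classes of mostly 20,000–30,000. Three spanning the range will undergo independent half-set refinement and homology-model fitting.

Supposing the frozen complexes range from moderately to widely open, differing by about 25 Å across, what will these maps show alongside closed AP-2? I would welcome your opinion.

Let's follow one AP-3 complex. In the drop, its two large subunits flex around the smaller ones. During blotting it finds itself in a thinning film, where it can hit the air–water interface many times, and then vitrification stops it in well under a millisecond. Could the interface pull it open? That could shift the populations, so we shouldn't read class sizes as solution equilibria. But we are supposing that the frozen particles are open, and asking whether the maps will show it.

The same interface may also hold our complex in a favourite orientation. If a class of 20,000–30,000 particles lacked important views, its density would smear along one axis. To mimic or hide a 25 Å change, though, that smearing would have to be severe and differ between classes. We have front, side and oblique views going in, and opening moves whole subunits relative to one another, which directional blur does not readily imitate. We can confirm coverage from each class's angular distribution and directional FSC, but somewhat uneven resolution is much likelier than a false shape.

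Finally, our particle gets averaged with neighbours that are open to slightly different degrees. Dividing a 25 Å range among 20 classes should leave much less spread within each than between the extremes, even with imperfect sorting. We will lose fine detail and flexible appendages, while keeping the overall architecture.

So we should expect three maps at modest resolution, very roughly 8–12 Å, all visibly more open than closed AP-2 and differing by about 25 Å from narrowest to widest. Where AP-2 encloses the C-terminal domain of μ2 in a compact bowl, AP-3 should show splayed large subunits, with the corresponding μ3 domain probably displaced and perhaps weaker in density. Homology fits will support domain positions rather than side-chain contacts, and we should present the three as samples of a probably continuous motion.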